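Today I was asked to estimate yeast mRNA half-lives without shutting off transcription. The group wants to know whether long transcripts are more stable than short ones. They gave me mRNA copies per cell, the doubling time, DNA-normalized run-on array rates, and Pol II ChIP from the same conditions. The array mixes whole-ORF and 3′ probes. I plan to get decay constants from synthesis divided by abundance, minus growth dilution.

I could manufacture that stability difference. Run-on falls with length faster than ChIP, making long transcripts seem slowly made and therefore long-lived. Fixing only the probe step leaves this slope.

I'll z-score both log2 datasets, fit lowess length curves for each assay within each probe design, and calculate corrected log2 rate = [run-on z − (run-on curve − ChIP curve)] × SD + mean, using the run-on log2 statistics. Half-lives come after back-transforming.

This trusts ChIP's trend and has support from just one platform, so I'll first see whether our curves actually diverge.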